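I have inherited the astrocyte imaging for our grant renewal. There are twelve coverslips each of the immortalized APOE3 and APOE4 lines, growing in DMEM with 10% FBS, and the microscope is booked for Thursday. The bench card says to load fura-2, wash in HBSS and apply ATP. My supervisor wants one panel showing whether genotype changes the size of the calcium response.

That HBSS wash is really a lipid withdrawal treatment. Within 2-5 minutes without serum, APOE3 peaks climb to the APOE4 level, so I could lose a roughly 2.5-fold gap while finding focus.

I'll use HEPES-buffered, phenol-red-free DMEM with 10% FBS at pH 7.4 for three washes, 25 minutes of de-esterification and perfusion at 37°C. The 100 µM ATP gets diluted in it too.

For each line, four coverslips will stay in serum, four will get five minutes of HBSS, and four will get HBSS followed by five minutes back in serum. I expect only APOE3 to rise and then come back down.

The panel will show peak minus resting F340/F380, with each channel background-subtracted, split by bath. Thursday covers just one passage, so I need at least two more before testing the genotype-by-medium interaction. Since this behavior is known from only one pair of lines, I'll also confirm it with a different FBS lot.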